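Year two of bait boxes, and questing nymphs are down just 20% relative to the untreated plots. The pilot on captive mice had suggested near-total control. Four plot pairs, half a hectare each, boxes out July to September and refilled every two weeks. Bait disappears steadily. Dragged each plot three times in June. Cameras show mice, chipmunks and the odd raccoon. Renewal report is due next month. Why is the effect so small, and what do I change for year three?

Most likely, too few of the larvae fed on treated animals. Your captive pilot suggested that a dosed mouse is protected, but disappearing bait doesn't tell you how many wild mice are dosed. The estimate is also loose: with four pairs, 20% may be compatible with both no effect and a useful one.

I'd work through these in order:

1. Coverage. Chipmunks cache bait and raccoons steal it, so boxes may sit empty. Stake and guard them, check weekly, and space them about 15 to 20 m apart. Add rhodamine B to the bait and examine whiskers to see who eats it.
2. Timing. Assuming blacklegged ticks, July to September misses larvae feeding in May and June, which can be a large share, especially in the upper Midwest. Run boxes from May through September.
3. Other hosts. Shrews, squirrels, birds and deer can feed many larvae without visiting a box. If mice are clean and nymphs persist, add another measure, such as a targeted vegetation spray.
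4. Plot size. Half a hectare is only about 70 m across, so untreated animals bring ticks in. Bait a buffer of 30 to 50 m and drag the core.

The quickest way to separate these is to live-trap treated and control plots at the larval peak, recording live larvae and bait marking for each animal. Few marked mice means poor coverage. Marked mice with engorging larvae suggest an inadequate dose, so assay weathered bait. Clean mice point to other hosts or immigration.

If the pilot inferred feeding from the drop in attached larvae between days, it may have overstated control, because feeders get missed and late attachers mask departures. That is unlikely to explain a gap this large, but check it against repletes recovered per mouse before quoting it again.

Remember the lag, too. June nymphs reflect the previous summer's baiting, so if boxes first went out in year one, you have measured only one treatment season. Year three's changes will show in year four's drags, so budget for those.

For the renewal, give the reduction with its confidence interval, show all four pairs, and adjust for any baseline counts. Make live larval burden on hosts your year three milestone. Since attached larvae may still die, hold a subset of mice over water, if permits allow, and follow their repletes through molting.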